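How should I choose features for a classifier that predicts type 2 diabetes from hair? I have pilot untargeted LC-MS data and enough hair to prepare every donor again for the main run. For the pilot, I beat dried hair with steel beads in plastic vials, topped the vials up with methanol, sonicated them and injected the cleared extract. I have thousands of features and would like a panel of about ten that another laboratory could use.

A feature's intensity depends on what else reaches the ion source with it. Your methanol sat in vials scratched by steel, so it probably picked up plastic contaminants, which add features and can dampen genuine ones. Sturdier vials do not prevent this. A panel selected from those data could depend on your consumables and fail elsewhere, and removing blank features will not rescue suppressed markers.

Fix the main run before selecting anything. After dry milling, decant the powder into a clean, tared tube, keeping the beads out and leaving the residue untouched. Record the net mass, then add methanol. Express each feature as intensity per milligram of transferred powder, which compensates for incomplete recovery.

Take blanks through milling and a simulated transfer, exclude features under three times the blank, and check the survivors for polymer series. Then choose your panel, repeating the selection inside each cross-validation training fold.

The evidence for transferring is narrow, so gauge its value in your vials by comparing peak counts and summed signal in milled blanks prepared both ways.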